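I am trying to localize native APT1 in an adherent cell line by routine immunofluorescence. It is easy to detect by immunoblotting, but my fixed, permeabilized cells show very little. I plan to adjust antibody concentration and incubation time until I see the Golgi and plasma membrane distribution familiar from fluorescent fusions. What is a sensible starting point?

Your reference pattern comes from fluorescent fusions, and the tag itself appears to produce it. Native APT1 is predominantly mitochondrial and can be invisible after routine permeabilization, probably through epitope masking. In place of that step, give fixed cells half an hour in 5% SDS with 10 mM Tris base and 1 mM EDTA, pH 9.0, then five minutes at 95°C. Cool them and wash well before blocking. Reports from different laboratories disagree, so judge this against your usual preparation by whether knockdown removes the staining.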